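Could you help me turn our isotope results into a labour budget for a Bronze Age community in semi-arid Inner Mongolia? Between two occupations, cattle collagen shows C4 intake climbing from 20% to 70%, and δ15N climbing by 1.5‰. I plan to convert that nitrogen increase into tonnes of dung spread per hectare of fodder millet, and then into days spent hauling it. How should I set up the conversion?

First establish whether there was any dung to haul. Wild C4 herbs in your region can exceed neighbouring C3 herbs in δ15N by about 2.3‰, or roughly 1–5‰ depending on species. Multiply that offset by your 0.50 change in intake and subtract it. Grazing alone predicts 1.15‰, leaving just 0.35‰, with a range of −1.0 to 1.0‰ before sampling error. Budget labour only for a clearly positive remainder, and include a scenario without manuring. Findings on the offset vary, so measure local unmanured plants and also test zero or negative offsets.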